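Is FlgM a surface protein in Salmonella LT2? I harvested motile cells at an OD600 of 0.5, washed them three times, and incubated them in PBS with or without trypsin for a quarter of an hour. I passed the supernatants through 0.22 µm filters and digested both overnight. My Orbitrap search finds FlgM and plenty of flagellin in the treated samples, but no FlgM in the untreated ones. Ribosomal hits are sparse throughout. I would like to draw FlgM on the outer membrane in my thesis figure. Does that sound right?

**Best answer:** Draw it as a soluble exported protein. Your result is what I would expect from motile cells, and it does not demonstrate surface attachment.

You are presumably reasoning that anything secreted would also turn up in the untreated tube. But washing removes what had accumulated in the medium, and a short stay in PBS may yield almost nothing detectable unless trypsin is there. The protease could stimulate export by damaging flagella, release protein associated with the cells, or produce peptides that get through your filter more readily. The cause is still open.

Here is how I would handle it.

1. Keep the exposure gentle, with mid-log cells and a parallel control. Start from 2 µg/mL trypsin at 37°C for 15 minutes.
2. Keep digesting both cell-free supernatants, using fresh trypsin for about 20 hours. Since you already matched this step, undigested FlgM is unlikely to explain the blank.
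3. Sort your identifications into surface-anchored, secreted and cytoplasmic groups before looking at the treatment columns. This matters most, because subtraction alone mixes the first two groups.
4. Compare FlgM with ribosomal proteins and elongation factor Tu in every sample. Strong FlgM with weak markers argues against lysis, although it says nothing about anchoring.
5. If you need a mechanism, try an intact-protein spike before removing control cells for handling losses, inactivated trypsin for dependence on cleavage, and pellet and supernatant blots for release. Treat these as untested suggestions.

For the legend, write "FlgM, a secreted regulator, showed protease-dependent recovery." Do not claim a fold change or that untreated cells secrete none. Likewise, do not draw flagellin regions as buried merely because they gave no peptides, since exposed domains may resist cleavage.

Support for this pattern is modest, so confirm it in independent cultures. With long incubations or concentrated growth medium, expect secreted proteins in the control too.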